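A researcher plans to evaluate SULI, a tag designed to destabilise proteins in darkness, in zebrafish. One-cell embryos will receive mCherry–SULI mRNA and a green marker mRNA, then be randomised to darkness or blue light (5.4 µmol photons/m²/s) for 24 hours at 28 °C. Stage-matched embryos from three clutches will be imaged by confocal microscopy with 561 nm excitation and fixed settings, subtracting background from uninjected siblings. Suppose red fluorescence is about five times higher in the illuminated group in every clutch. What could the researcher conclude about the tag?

The main alternative to consider is that blue light changes mCherry's fluorescence or production regardless of the tag. Your dose is only about 0.14 mW/cm², which is too gentle to cause appreciable heating or much stress. mCherry absorbs blue light weakly, and any bleaching would lower the illuminated signal, working against your result. Light can affect zebrafish clock genes and development, but you are supplying the mRNA directly and matching stages. A fivefold change in translation or chromophore maturation is implausible, and a general expression change would also show in the green marker.

Unequal injection could alter brightness too, but randomising afterwards and seeing the same effect in three clutches makes that a poor explanation.

You could reasonably conclude that SULI gives light-dependent control of mCherry levels in early zebrafish embryos, with about five times more fluorescent protein under blue light at 24 hours. That is consistent with its designed destabilisation in darkness. An untagged mCherry comparison would formally exclude a small direct light effect, though I wouldn't expect it to change the conclusion. The fivefold figure applies to this reporter and these conditions, and degradation rates would need a time course.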